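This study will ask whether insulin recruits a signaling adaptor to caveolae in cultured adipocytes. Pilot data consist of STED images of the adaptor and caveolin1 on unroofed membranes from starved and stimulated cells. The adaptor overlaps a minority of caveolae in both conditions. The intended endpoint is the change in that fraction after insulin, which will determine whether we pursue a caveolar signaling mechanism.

We will add clathrin as a third color in every sample. Caveolae often border clathrin coats, so recruitment to those coats could mimic our endpoint while passing randomization and membrane controls. Each caveola will be scored for adaptor within about 75 nm of its center. We will estimate the insulin effect separately near and far from clathrin edges, starting with a 100–150 nm cutoff and varying it because it is unvalidated. We will infer caveolar recruitment only if the increase persists at distant caveolae, with occupancy exceeding chance and a clathrin-associated reference, dynamin2.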